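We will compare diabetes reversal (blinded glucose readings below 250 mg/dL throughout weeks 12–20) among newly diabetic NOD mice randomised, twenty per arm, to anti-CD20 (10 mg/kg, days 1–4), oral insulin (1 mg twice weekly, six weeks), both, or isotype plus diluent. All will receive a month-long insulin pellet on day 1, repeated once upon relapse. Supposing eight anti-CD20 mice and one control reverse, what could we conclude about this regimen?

Blood glucose responds to insulin from any source, so an implanted pellet could mimic recovered beta-cell function. The question is whether it could do so throughout weeks 12–20. The first pellet should be spent by roughly week 4 or 5. A mouse with no recovery would then relapse, receive its second pellet and be hyperglycaemic again by roughly week 9 or 10. Even a replacement given just before week 12 would run out around week 16, and would have to last twice its nominal life to fake a reversal.

Insulin support might also allow some newly diabetic mice to remit by resting their remaining beta cells. However, the randomised controls receive pellets under the same rule. If anti-CD20 did nothing, both arms should show similarly few reversals, and one control in twenty suggests that this background is small.

The result would therefore support the conclusion that anti-CD20, given with temporary insulin support, produces remission through week 20 in a substantial minority of mice: 40% against 5%, with a two-sided Fisher's exact p of about 0.02. The size of the benefit is imprecise, and these counts do not establish permanent tolerance, efficacy without pellets or any contribution from oral insulin.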